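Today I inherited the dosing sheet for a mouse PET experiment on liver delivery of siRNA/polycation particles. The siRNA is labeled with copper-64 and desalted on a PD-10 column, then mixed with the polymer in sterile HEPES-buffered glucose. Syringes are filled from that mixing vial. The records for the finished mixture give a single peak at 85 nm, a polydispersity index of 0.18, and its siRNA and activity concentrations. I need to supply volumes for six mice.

Does the column matter here? It would if assembled complexes were being eluted into PBS, because that can generate micron-scale clumps. I would then filter at 0.22 µm and assay the filtrate before dosing. But our column only ever sees free siRNA. The particles form afterward, stay in buffered glucose, and were sized as they will be injected.

I can use the finished mixture as planned. For each mouse I will multiply dose per kilogram by body mass, divide by the recorded siRNA concentration, and confirm that the volume is allowed and carries enough activity.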